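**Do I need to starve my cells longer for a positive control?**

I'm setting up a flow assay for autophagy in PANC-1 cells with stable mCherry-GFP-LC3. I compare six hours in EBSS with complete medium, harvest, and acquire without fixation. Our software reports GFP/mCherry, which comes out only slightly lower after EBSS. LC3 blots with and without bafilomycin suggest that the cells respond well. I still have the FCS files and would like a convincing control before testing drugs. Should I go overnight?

Reopen those files and view each colour alone before changing the timing. You may already have a good response. Starvation sends the reporter into lysosomes, where GFP is quenched and mCherry is later destroyed. If each loses around a fifth of its intensity, their quotient hardly moves. Results vary from lab to lab, so see whether your red signal really drops.

If it does, treat the colours as two measurements:

1. Run PANC-1 cells expressing mCherry-GFP without LC3 through identical media and handling, because starvation can also alter fluorescence nonspecifically.
2. Divide the starved median by the same-plate fed median for each colour in each line.
3. Divide the LC3 line's fraction by the matching control fraction, and subtract the answer from one.

The green result measures autolysosome formation, and the red result measures degradation. Keep six hours if both are positive beyond fed-well variation across at least three independent experiments. Otherwise, run a time course to find an early point that passes. Bafilomycin A1 should mostly abolish both losses, while a short proteasome block should leave them intact.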